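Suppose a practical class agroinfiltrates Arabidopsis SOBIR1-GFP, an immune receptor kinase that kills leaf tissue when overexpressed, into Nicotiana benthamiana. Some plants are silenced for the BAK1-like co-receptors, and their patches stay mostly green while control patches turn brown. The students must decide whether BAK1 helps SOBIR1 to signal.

**Do the green patches settle it?**
No. In these plants, silencing lowers SOBIR1 abundance too, and how much protection that explains remains open.

**What should be measured first?**
Measure SOBIR1 in both groups at about 40 hours, immunoprecipitating from equal total protein before blotting.

**What follows if it has fallen?**
Co-express it with dominant-negative BAK1 D416N or C408Y in unsilenced plants. Recheck abundance, and divide SOBIR1's phosphoprotein stain signal by its total protein stain signal. If this ratio and browning are lower than with wild-type BAK1 at similar receptor levels, answer yes.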